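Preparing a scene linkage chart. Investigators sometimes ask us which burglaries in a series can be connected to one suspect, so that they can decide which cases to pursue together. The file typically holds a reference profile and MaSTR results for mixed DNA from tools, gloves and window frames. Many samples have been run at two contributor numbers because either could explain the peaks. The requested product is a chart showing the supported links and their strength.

1. Base each link on the Overall likelihood ratio (LR). Although labelled "sub-sub-source", it addresses presence in any position by multiplying across loci first and averaging over positions afterwards.
2. Keep the Simple ("sub-source") LR off the chart. It does not track position, and one excess contributor can lift non-contributors above 1, connecting unrelated burglaries.
3. Flag links that change with contributor number, because the true count is unknown.
4. Check non-contributors against overcounted known mixtures, since the inflation's size is poorly established. Their Overall LRs should remain below or close to 1.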